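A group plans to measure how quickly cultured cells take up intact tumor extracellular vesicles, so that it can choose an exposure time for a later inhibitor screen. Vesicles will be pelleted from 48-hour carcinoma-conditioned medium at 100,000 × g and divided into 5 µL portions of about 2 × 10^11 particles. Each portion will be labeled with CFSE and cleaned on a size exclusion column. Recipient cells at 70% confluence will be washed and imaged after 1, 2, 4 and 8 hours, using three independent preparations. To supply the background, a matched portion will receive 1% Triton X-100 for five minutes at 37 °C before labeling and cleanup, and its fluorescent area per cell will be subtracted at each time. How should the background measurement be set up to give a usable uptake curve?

Your subtraction works only if Triton destroys the vesicles while leaving the other sources of fluorescence roughly unchanged.

Free dye should mostly be removed by the column, and both portions share any autofluorescence. Co-pelleted protein aggregates can also take up CFSE, which is a good reason for your control, although detergent may disperse some. Residual Triton could harm the cells, but a suitable column and dilution into medium should greatly reduce it.

The harder question is whether there is enough detergent. A 1% treatment usually lyses vesicles, but your sample is extremely concentrated. Assuming a 100 nm diameter, two leaflets and 0.65 nm² per lipid, each vesicle contains about 2 × 4π × 50² / 0.65 ≈ 10^5 lipids. A portion then holds 2 × 10^11 × 10^5 = 2 × 10^16 molecules, or, dividing by 6 × 10^23, about 33 nmol. Triton at 10 g/L and 625 g/mol is 16 mM, so 5 µL supplies 80 nmol.

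That gives 80/33, or roughly 2.4 detergent molecules per lipid, which is marginal for membranes rich in cholesterol and sphingomyelin. Your count may include nonvesicular particles, so incomplete lysis is only a risk. However, survivors would be labeled, pass through the column and enter cells. Subtracting their signal would remove real uptake, potentially flattening the curve or creating a false plateau.

I would dilute both portions to 100 µL and treat the background portion at a final 1% Triton, raising the ratio twentyfold to about 48. Then label and clean both identically, and apply equal fractions of the starting material without rematching particle counts or fluorescence. Before the time course, confirm lysis by checking that membrane-bound particles have disappeared from the collected fractions, ideally by electron microscopy. Also check that a Triton-only column eluate leaves cells healthy for eight hours.

I expect a low background beneath a rising uptake curve, and I am fairly confident of that once lysis is verified.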